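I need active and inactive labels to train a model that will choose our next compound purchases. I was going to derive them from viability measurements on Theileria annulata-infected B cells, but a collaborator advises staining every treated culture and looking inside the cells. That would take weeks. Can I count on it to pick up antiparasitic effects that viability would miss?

Yes, for reductions in parasite load at the dose and time tested. Counting reveals compounds that deplete parasites about as well as buparvaquone while B cells multiply normally. Viability labels those inactive, and your model would learn that mistake.

Run everything at 10 µM for 48 hours against vehicle and 50 ng/mL buparvaquone. Collect 30 fields per condition with DAPI and anti-H3K18me1, and compute parasite nuclei per host cell, repeating runs where buparvaquone fails. Since counts do not establish parasite death, name your classes "reduced load" and "no reduction", and train on those.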